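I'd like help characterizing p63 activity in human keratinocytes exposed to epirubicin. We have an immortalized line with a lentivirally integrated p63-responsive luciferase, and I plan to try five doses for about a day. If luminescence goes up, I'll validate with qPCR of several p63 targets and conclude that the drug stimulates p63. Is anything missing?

You need a matched p63-deficient population. Epirubicin's close relative doxorubicin activates an integrated p53 reporter without p53, and another intercalator, CBL0137, induces p53's own targets largely without it. Epirubicin and p63 could plausibly follow suit, fooling both assays together. Even for p53, outcomes vary among labs, so test your keratinocytes directly. Run vehicle and a close dose series with and without verified p63 depletion, comparing absolute and fold increases in luciferase and transcripts. Credit p63 where depletion eliminates the rise, and report a p63-independent component where it survives.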